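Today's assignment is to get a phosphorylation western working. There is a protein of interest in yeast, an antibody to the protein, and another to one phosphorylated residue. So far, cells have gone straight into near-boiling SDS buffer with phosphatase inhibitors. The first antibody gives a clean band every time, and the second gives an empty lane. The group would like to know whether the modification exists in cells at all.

Most people would immunoprecipitate the protein to load more of it. That helps if the modified form is scarce, but I do not yet know that. The hot extraction could be costing us the phospho signal, which can happen despite inhibitors and a healthy total band. I would then be concentrating material that had already lost what I want.

So I will start with two frozen pellets from the same flask. One follows the current recipe. I will disrupt its twin with glass beads, keeping it cool, in Triton buffer with phosphatase and protease inhibitors or in 8 M urea. With the Triton lysate, I can add loading buffer and heat just half, at 95°C for five minutes. Each preparation gets a lane of about 50 µg, probed with both antibodies.

If beads recover a band, I will check it against a site mutant and adopt whichever handling preserves it. Otherwise I will test recovery of phosphorylated protein added before lysis, then enrich.

I should not assume the answer. This loss is thinly documented and unexplained, and boiling suits most phosphoserines.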